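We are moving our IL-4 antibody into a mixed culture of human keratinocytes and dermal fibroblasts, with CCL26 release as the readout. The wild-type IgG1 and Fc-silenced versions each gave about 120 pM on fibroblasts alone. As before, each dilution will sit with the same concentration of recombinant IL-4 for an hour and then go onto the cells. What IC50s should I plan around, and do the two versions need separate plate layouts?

Most people would start by carrying 120 pM over for both versions, and that is the sensible choice here.

That estimate becomes misleading when CD64-positive cells in the well secrete the target next to the responders. Antibody then has to catch fresh cytokine for hours. A silenced version may need around ten times its soluble IC50, while wild-type IgG1 can compensate by docking on the producers. Your IL-4, however, comes from a tube and meets antibody before it reaches any receptor. Keratinocytes and fibroblasts are not meaningful sources of it, and they do not ordinarily display CD64. Combining them gives no reason to assign a penalty to the silenced Fc.

Use one layout, with ten threefold dilutions from 12 nM for each version. Include wells with IL-4 alone and wells without cytokine. Check that the IL-4 dose still falls on the responsive part of its curve in the mixed culture. Fit four-parameter inhibition curves, make sure both ends level off, and average log IC50s over independent runs.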